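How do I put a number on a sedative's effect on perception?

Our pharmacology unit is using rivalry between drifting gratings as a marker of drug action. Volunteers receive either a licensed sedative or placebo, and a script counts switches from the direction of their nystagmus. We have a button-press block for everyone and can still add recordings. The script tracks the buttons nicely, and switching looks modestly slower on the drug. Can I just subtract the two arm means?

Plain subtraction will probably make the drug look weaker than it is. Even with a correlation near 0.9, such scripts tend to overcount people who rarely switch and undercount those who switch often.

Think of the output as M = hT + f, with T the real rate, h the share caught and f the spurious events per minute. If h were 0.75 and f were 3, real rates of 8 and 16 would appear as 9 and 15. A quarter of the effect would vanish.

Start by collecting references in both arms, covering slow and fast switchers while dosed. You need button blocks and replay blocks with real direction changes. Score a reference switch only when one exclusive percept gives way to the other, at the midpoint of any mixture.

The crucial step is to graph script rates against reference rates, alongside y = x. Read h from the fitted slope and f from the intercept. Drowsy button pressing can itself flatten that line, which is why replay must back it up. Then match individual events, using a window about 1.5 seconds wide around the typical delay and allowing for coincidences. Check whether rapid alternations are missed disproportionately. If they are not, lighter smoothing may achieve nothing.

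Next, compare the arms on h, f, blinking and dropouts. This matters here because sedatives can alter eye movements, and unequal errors can push the effect either way. Where errors differ, convert each arm with its own T = (M − f)/h. Where they agree, divide the raw difference by h, and subtract f from both means before taking a ratio.

Finally, resample volunteers through the entire procedure for confidence intervals, test corrected rates against y = x in reserved data, and present uncorrected values too. The model is an interpretation of evidence from a single detector, so fit your own coefficients and note that passive viewing may shift them.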